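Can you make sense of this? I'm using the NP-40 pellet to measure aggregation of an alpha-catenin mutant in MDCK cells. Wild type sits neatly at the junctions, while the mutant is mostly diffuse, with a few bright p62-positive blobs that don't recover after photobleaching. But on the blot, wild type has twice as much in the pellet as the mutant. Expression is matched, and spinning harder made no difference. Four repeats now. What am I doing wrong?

Your technique is probably fine. Junctional alpha-catenin is anchored to actin, so wild type resists NP-40 because it's working. Your mutant is mostly diffuse and extractable, and its blobs, though probably real aggregates, hold little of the total. Spinning harder can't separate those pools.

1. Check by extracting a coverslip with your NP-40 buffer before fixing. Wild-type junctions and mutant blobs should both remain.
2. Re-extract the pellet in RIPA with 0.5 M NaCl, sonicate briefly and spin at 20,000 g for 20 minutes. Dissolve the residue in 2% SDS with 8 M urea and blot. Judge aggregation only once actin and E-cadherin leave while p62 and a known aggregate stay. Actin can survive high salt, so if it remains, try 1 M NaCl and then two 0.5% sarkosyl washes, easing off if the aggregate disappears.
3. If wild type persists, try a filter trap in SDS, or simply score cells with p62-positive inclusions, supported by your photobleaching.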